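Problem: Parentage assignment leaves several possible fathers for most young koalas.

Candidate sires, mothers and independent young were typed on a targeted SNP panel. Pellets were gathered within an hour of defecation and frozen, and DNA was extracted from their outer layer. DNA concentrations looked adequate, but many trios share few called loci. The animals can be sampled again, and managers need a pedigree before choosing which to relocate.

Resample, shaking each fresh pellet in lysis buffer on the spot and keeping only the wash. Paring the surface from frozen pellets can leave roughly two thirds of loci blank, while washes can come close to biopsies. Parentage suffers especially because relatives must be called at the same loci.

1. Dispense 800 µL of CD1, for PowerFecal Pro, into tubes that let a pellet tumble.
2. Add one pellet and shake, leaving it unbroken. Buffer without agitation is insufficient.
3. Discard the pellet. Keep the wash cold, freeze it at −20°C as soon as possible, and ship it frozen.
4. Start the kit directly from the wash within a month. Heat for one hour at 65°C, vortex for seven minutes at maximum speed, complete the extraction, and concentrate the 100 µL eluate to 50 µL.

Before rerunning assignments, screen samples by their fraction of uncalled loci. Concentration misleads because it includes food and microbial DNA. Compare replicate pellets as well, since wrong calls can exclude a true father.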